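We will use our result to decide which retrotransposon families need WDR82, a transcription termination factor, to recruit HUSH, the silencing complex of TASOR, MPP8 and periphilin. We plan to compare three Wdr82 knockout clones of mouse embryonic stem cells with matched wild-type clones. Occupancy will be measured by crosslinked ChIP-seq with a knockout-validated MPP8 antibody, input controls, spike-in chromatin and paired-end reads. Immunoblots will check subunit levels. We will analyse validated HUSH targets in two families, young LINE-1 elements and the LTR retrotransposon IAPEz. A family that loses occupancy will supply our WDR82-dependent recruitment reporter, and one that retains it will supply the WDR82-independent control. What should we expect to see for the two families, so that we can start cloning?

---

Removing WDR82 could lower HUSH abundance or change immunoprecipitation efficiency, making both families appear dependent. The immunoblots would expose the first effect, while spike-in chromatin and three clones address technical and clonal variation. Reads from young repeats will often map ambiguously, but they can usually be assigned to a family, which is the level being compared. Neither issue should mislead the choice.

The harder question is what the antibody brings down. HUSH engages transcribed targets through nascent RNA, which is where a termination factor could act. MPP8, however, also has a chromodomain that binds H3K9me3. Crosslinking will capture MPP8 held by that mark whether or not TASOR and periphilin have been productively recruited. Knockout validation establishes that the protein is MPP8, and immunoblots establish that its partners exist, but neither places those partners at the locus.

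This matters unequally for the two families. Young LINE-1 elements are transcribed, and much of their H3K9me3 depends on HUSH, so failed recruitment should weaken both means of holding MPP8. IAPEz receives dense H3K9me3 through KRAB zinc-finger proteins, TRIM28 and SETDB1, largely without HUSH. That mark should persist in the knockout and could retain MPP8 even if recruitment of the functional complex fails. A newly integrated IAPEz reporter might then prove WDR82-dependent, or simply be silenced through TRIM28, and either outcome would spoil the control.

The likeliest result is therefore reduced MPP8 at young LINE-1 elements and substantial retention at IAPEz. Confidence in that pattern is moderate, but there is a serious risk that retention would be mistaken for WDR82-independent HUSH recruitment. Add TASOR ChIP on the same chromatin before assigning the families. LINE-1 cloning can begin provisionally, while IAPEz should become the independent control only if TASOR stays along with MPP8. If TASOR falls at both, neither family supplies that control.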